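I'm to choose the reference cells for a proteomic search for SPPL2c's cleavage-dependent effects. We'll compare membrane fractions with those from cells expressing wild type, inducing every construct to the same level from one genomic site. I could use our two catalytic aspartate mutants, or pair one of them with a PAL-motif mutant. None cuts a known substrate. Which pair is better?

Unequal expression is the familiar worry, and matched induction takes care of it. But subtracting a disabled sample from a working one measures everything that the disabling changed, and inflates the role of whatever I meant to remove. Detergent clearing probably exaggerates lipids' share of brain MRI contrast in this way, since it also swells the tissue and dilutes what remains.

Either aspartate mutation can stop SPPL2c from binding and protecting an uncleaved partner. That partner would fall in both references, and their agreement would put it near the top of my list of cleavage-dependent changes.

I'll take the second pair, because the PAL mutant stops cleavage with both aspartates in place. Any change that it shares with wild type, relative to uninduced cells, doesn't require proteolysis. Since it may not preserve every interaction, I'll also co-precipitate the leading hits with each construct, and mark as unresolved those that lose binding to both mutants.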